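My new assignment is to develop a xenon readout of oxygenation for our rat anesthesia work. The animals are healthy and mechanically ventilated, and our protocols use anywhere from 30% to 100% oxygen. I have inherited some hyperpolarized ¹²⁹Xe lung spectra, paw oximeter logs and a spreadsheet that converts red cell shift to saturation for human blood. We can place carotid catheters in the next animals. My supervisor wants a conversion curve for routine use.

A quick pass through that spreadsheet could rank my rats backward. Human red cell shifts increase with oxygenation, but pig shifts decrease, and rats reportedly follow pigs. It would also build in a plateau that may not exist. In pigs, the peak seems to slide about 2 ppm between 40% and 100% oxygen despite saturated arterial blood, while the membrane peak stays fixed. Support for that figure is slim, and I cannot borrow it for rats. Above all, I need a rat calibration against arterial oxygen pressure, PaO₂.

First, I will choose several oxygen levels across our range, shuffle their order and finish by repeating the first. Each gets about 20 minutes, followed by a small carotid sample just before the scan. Inflation will be identical throughout, and any gadolinium will wait until the end because it could disturb the shifts.

Second, I will fit the time-domain signal with Lorentzian gas and red cell lines and a Voigt membrane line. Starting values will come from my averaged rat spectrum, since human limits might exclude the peak I want.

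Third, I will tabulate both gas-referenced shifts and their difference. A true red cell response alters that difference and leaves the membrane nearly still. Two peaks traveling together would point to my reference.

Fourth, I will regress shift on measured PaO₂, comparing a straight line with shift = a − b × ln(PaO₂). The middle levels will reveal curvature, and the highest will show whether rats also respond beyond saturation. If the logarithm fits better, my conversion is PaO₂ = exp[(a − shift)/b].

Finally, I will test predictions in rats left out of the fit. Linewidth and its interaction with shift go in only if they help there. Any regional comparisons will use matching lobes. I will label the curve for healthy rats within the measured range, and note that it does not validate regional oxygen maps.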